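How can a large effect vanish from a carefully run experiment? Macrophages driven towards an inflammatory state release a burst of signalling proteins on the first day. Changing their medium to remove the inducing agents discards that burst, and little more follows. Medium collected later makes different macrophage types seem alike.

In yeast, silenced DNA strongly resists a newly induced foreign polymerase. With prolonged exposure, transcription leaks through, possibly because the enzyme exploits brief openings. Continuously induced cultures therefore seem poorly protected. In both cases, a sensible procedure lets a temporary contrast slip away.

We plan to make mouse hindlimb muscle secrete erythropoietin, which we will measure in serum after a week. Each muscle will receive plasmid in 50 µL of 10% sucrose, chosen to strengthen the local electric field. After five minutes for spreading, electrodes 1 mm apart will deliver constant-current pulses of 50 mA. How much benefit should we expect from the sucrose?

This plan creates a local difference and leaves it unattended before using it. Living tissue goes on evening out such differences during the pause. Here the temporary state, like the secretory burst or the early protection, is low conductance, which raises the field at a fixed current. It fades, probably because ions enter and the fluid disperses. Expect no field gain, and a hormone level that could be wrongly blamed on the construct. Collecting serum earlier won't help, since it is the pulse that comes too late.

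In mouse muscle, about 40% of the conductance drop is gone in one minute and all of it by five, when conductance may exceed baseline. Even one minute costs about half the expression, so revise the procedure.

1. Measure baseline conductance with your working electrodes and settings.
2. Mount the electrodes on the needle and arm the stimulator, allowing about twice the baseline voltage.
3. Inject, centre the electrodes in the bolus and pulse immediately.
4. Divide delivered current by voltage. Unless this conductance is below baseline, assume no gain and check timing, placement and leakage.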